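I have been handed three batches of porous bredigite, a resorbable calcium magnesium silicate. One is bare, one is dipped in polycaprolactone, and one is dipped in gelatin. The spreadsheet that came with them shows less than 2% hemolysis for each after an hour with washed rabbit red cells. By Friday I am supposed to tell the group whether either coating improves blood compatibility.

I can't call this a tie yet. Bredigite keeps changing the liquid around it, so batches that match now could cause heavy and very unequal lysis by tomorrow. I need separate triplicates for 1 and 24 hours at 37 °C, all equally loaded. Cells also deteriorate unaided, so each time gets its own saline control, water-lysed control and cell-free scaffold blanks. From blank-corrected supernatant absorbances, I'll calculate 100 × (sample − saline)/(water − saline). I'll report both times and judge the coatings on the later one. For now, I can only write that no hemolysis was detected at one hour.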